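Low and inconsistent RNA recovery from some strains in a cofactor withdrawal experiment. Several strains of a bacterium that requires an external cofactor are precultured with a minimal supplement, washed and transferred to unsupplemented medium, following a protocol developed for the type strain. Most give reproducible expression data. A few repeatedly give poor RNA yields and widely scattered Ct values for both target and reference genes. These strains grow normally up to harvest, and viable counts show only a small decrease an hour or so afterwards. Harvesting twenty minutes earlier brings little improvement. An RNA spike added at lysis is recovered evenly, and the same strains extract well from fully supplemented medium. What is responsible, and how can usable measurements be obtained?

My best bet is that the preculture leaves these strains with too little cofactor in reserve, so you are harvesting cells that are already starved. RNA can become too erratic for qPCR while growth looks normal, probably because reserves run short before plate counts show it. Even a small, reproducible decline therefore casts doubt on the preceding samples, including those at peak counts. Correct the preculture before relying on an earlier harvest.

The even spike recovery argues against purification losses or inhibition, but says nothing about what happened before lysis or whether the cells opened. That leaves three ways to lose the RNA, likeliest first:

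- Starved cells are degrading their ribosomes and making less RNA. Yield per cell will fall with time however you harvest. Give these strains more cofactor in the preculture. For heme-sensitive Haemophilus influenzae, start with about 2 µg/ml heme instead of 0.1. Other organisms and cofactors need their own titration.
- Depleted cells are fragile and leak or pellet poorly during harvest. Direct quenching will rescue the yield. Add culture straight to hot phenol and SDS, omitting any harvest wash.
- Starvation makes the envelope harder to break. Intact cells will remain after lysis, and bead beating in phenol should restore recovery.

To distinguish these, preculture one problem strain and the type strain with the usual supplement and with five and twenty times more. Sample before washing, immediately afterwards, and at a quarter, half and all of the usual interval. At the last point, compare your normal extraction with direct quenching and bead beating. Check yield per cell and RNA integrity, and count viable cells every 30 minutes until well after the last harvest. Poor RNA before washing implicates the preculture.

Then choose the lowest supplement that sustains viability, gives reproducible RNA at every sampling time, and still lets a known cofactor-responsive gene change on withdrawal and reverse on resupply. Compare strains at equivalent stages of depletion, ideally from one preculture concentration they all tolerate, since different supplements confound strain with treatment. Use three independent cultures with washed, resupplemented controls, and revalidate the reference genes, since normalisation will not rescue the scattered samples.

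If no preculture level works, step down to a low, growth-limiting cofactor concentration instead of zero.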